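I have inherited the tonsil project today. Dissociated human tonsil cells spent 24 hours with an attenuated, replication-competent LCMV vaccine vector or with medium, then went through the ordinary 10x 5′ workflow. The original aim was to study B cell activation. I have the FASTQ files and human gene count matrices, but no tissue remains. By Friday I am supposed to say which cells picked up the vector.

My first worry is that LCMV RNA has no poly(A) tail, but writing off these libraries would be a mistake, because this kit's oligo-dT captures it anyway. What I need is a fuller reference. I'll add the NP, GP, L, Z and transgene coding sequences as genes, realign both conditions, and calculate each cell type's share with any vector count, donor by donor. Medium controls, exposed lymphocytes and empty droplets will show me the background. Expectations from blood may not transfer to tonsil, so I'll treat low fractions cautiously.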